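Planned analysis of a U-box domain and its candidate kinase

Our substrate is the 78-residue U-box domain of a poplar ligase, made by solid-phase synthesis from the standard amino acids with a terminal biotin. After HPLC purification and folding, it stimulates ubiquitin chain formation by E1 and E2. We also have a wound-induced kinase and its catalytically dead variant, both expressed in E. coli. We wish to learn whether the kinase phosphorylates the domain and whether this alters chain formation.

The usual approach is to compare the substrate with and without kinase, taking the starting material as unphosphorylated. Its flaw appears when the substrate is made in cells. Even E. coli may add Ser/Thr phosphate that fills target sites and supports activity, and such material calls for a comparison of as-purified, phosphatase-treated and rephosphorylated protein. Our domain was assembled chemically from standard amino acids and has never met a host kinase. The direct comparison is therefore valid, and we will proceed without phosphatase pretreatment.

1. We will exchange the folded domain into 50 mM HEPES pH 7.9 and 1 mM DTT, measure its concentration and divide it into equal portions.
2. Each portion will receive 10 mM MnCl₂, 0.2 mM ATP and either active kinase, dead kinase or buffer. A further reaction will contain active kinase without the domain. All will run for one hour at 30°C.
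3. We will resolve aliquots on a gel suited to small proteins and divide the domain's phospho-Ser/Thr signal by its biotin signal. The much larger kinase will migrate separately, so any phosphate it carries will not enter this ratio.
4. We will add equal amounts of domain to ubiquitination reactions and sample them over time, comparing chain formation before it plateaus. The reaction lacking the domain will provide the background, and a blot for the kinase will show whether it is ubiquitinated and inflates the ladder.
5. We will repeat the experiment with independently folded portions and report each result relative to its dead-kinase control.

Signal that appears only with active kinase will indicate phosphorylation in vitro. A matching change in chain formation will suggest regulation, which we will follow up by mapping and substituting the sites. Activity in the buffer control will show that the domain can work without phosphate. Conclusions about the full-length ligase or living trees will need their own experiments.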